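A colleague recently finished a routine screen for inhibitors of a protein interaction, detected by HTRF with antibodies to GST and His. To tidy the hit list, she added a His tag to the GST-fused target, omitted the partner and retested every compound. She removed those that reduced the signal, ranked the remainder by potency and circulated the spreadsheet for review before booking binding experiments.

Restore the removed compounds provisionally and run them against a tag-only protein such as His-GST. The filter contained the very target she hopes to drug, so it may have removed real binders along with detection artefacts. Leaving out the partner cannot distinguish the two.

For a fair comparison, she should set the dual-tagged target to a concentration that reproduces the primary signal, then use that concentration of His-GST. Antibodies and buffer should be identical. She should obtain full curves in all three assays and inspect donor emission for optical effects.

A compound deserves removal if it inhibits His-GST at doses similar to those active in the screen. If it spares His-GST while inhibiting the dual-tagged target, it belongs in the binding experiments, even when its two potencies coincide. Those experiments should use target without GST and include hits flat in both controls.

Reinstatement proves nothing yet. The pattern rests on sparse evidence, and damaged or aggregated target could produce it. Binders still need bait-normalised co-immunoprecipitation of the native complex and testing in cells.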